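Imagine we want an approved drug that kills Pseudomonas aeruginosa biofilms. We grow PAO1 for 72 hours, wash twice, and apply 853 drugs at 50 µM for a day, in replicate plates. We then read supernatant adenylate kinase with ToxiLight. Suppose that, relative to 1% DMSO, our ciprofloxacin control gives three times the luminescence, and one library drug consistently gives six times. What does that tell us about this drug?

I first ask how adenylate kinase could reach the supernatant without cells dying. It is mainly a cytoplasmic protein, so substantial release usually requires a breach of both membranes. Mild permeabilisation that passes ions would not generally release an enzyme. Sixfold release by cells that all recover seems much less likely than lethal damage.

Next I consider the handling and reagents. Washing can injure cells, and DMSO can affect membranes, but the vehicle wells share both, and 1% is mild. The drug itself carries over into the detection reaction, where it would have to boost the signal severalfold. Compounds that interfere with luciferase or adenylate kinase usually reduce light, and fluorescence does not mimic luminescence. Interference is therefore an unlikely explanation, and adding the drug to a fixed amount of bacterial lysate would check it easily.

The comparison with ciprofloxacin needs more care. Ciprofloxacin can kill without promptly lysing cells, whereas a membrane-active drug can release much more enzyme per death. That difference could easily be twofold, so I cannot convert the ratio into relative killing. The washes remove most planktonic cells, making the biofilm the main starting source, but the signal does not reveal what fraction survives.

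I would read this as a credible hit that most likely kills and lyses cells in established PAO1 biofilms at 50 µM. It deserves follow-up with a dose series and viable counts from washed, disrupted biofilms. Those will show how much it kills and whether it outperforms ciprofloxacin, which the sixfold signal alone does not establish.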